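Anyone measuring sperm would assume that a fixed cell keeps its size. Yet the routine stain Diff-Quik swells Russian sturgeon sperm heads even after fixation, for unknown reasons. Measuring more cells only makes the wrong answer more precise, as with any change that a preparation imposes on every specimen.

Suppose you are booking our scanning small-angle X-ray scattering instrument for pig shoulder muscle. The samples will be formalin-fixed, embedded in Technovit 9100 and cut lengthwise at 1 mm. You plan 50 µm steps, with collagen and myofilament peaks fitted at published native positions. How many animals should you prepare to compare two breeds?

That calculation takes native dimensions on trust in chemically processed material. Treatments after fixation can still alter a structure, and replication won't expose them. Your resin, like the stain, reaches every specimen, so you could miss the peaks in both breeds and report no difference.

In bovine muscle, Technovit 9100 can erase the collagen peaks, while both muscle peaks survive at about 1.4 times their native scattering vector, q. Collagen's toughness is no protection. The cause is unknown and the evidence slight, so for pig this remains a suspicion.

Book a pilot before choosing animal numbers. From one muscle, bring an unprocessed piece, one withdrawn just before embedding, and one embedded. Divide the unprocessed muscle peak positions by 0.7 to start the embedded fits, and look for collagen peaks in profiles summed along the fibre direction. If they are missing and you need them, plan your replicates around formalin alone.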